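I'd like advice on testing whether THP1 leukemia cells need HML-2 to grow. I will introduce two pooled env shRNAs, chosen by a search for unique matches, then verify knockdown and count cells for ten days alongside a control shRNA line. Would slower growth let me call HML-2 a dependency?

Measure about five other expressed endogenous retrovirus families, including distant ones, before making that claim. In THP1 cells, one or more HML-2 shRNA pools that look specific by sequence also reduce other families' RNA, so your search and env assay could credit the wrong family.

Run qPCR on your validation cDNA from three biological replicates per line, using primers that cannot amplify HML-2 and controls without reverse transcriptase. If another family drops, retest each hairpin alone. For as long as it stays down, report the growth effect of lowering several families and keep HML-2 off your dependency list.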